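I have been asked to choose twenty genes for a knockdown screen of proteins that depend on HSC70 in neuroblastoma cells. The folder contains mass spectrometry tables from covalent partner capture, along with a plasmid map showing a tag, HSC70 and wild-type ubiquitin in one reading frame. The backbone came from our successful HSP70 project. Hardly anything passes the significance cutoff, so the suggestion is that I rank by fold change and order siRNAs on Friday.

The ubiquitin on that map still has lysine 48. With HSC70, I should expect essentially no hits from such a fusion, however well HSP70 behaved, so my top twenty could be mostly noise. Chains on that lysine probably get the conjugates destroyed, though this remains an inference.

I will hold the order, mutate the residue to arginine, and repeat the capture with this K48R bait beside a matched control missing the last two glycines. Once HOP, HIP and HSP90 show up, I can pick targets from the reproducible hits.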